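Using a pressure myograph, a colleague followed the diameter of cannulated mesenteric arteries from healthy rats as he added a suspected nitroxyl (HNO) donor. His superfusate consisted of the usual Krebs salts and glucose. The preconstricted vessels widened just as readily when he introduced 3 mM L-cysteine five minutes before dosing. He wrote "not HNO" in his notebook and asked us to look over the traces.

Most people would first check the cysteine dose and timing, but neither protects this experiment. Without a metal chelator, cysteine can miss even the established HNO donor Angeli's salt, so his traces are inconclusive. He should include about 26 µM EDTA throughout and record full diameter curves for his compound and Angeli's salt, each with and without cysteine. A rightward shift or smaller maximal dilation counts as inhibition. Inhibition of both supports HNO without proving it. Only when Angeli's salt is inhibited does an unchanged response argue against extracellular HNO.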